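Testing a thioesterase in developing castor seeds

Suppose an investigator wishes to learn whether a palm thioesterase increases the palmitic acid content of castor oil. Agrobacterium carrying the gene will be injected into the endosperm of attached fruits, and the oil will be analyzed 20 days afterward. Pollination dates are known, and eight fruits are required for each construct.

Schedule injection for about 40 days after pollination, at the height of oil synthesis. Earlier treatment seems to promise a larger effect, but seeds injected at 20–30 days nearly all abort before harvest. Much older seeds have little oil left to make. Even with a dilute suspension (optical density 0.2) and a second puncture to release pressure, expect to lose 50–60% of fruits. Eight survivors therefore call for 8 ÷ 0.4 = 20 injected fruits per construct. Divide again by the fraction of survivors expected to express the gene.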